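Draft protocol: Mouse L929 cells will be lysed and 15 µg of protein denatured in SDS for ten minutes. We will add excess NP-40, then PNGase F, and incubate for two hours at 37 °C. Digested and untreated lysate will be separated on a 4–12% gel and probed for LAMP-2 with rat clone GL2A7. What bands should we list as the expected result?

Comments: SDS can inhibit this enzyme, but the excess NP-40 takes care of that.

The prediction also depends on a single reagent seeing two states of its target equally well. Where only one state has the feature needed for detection, the other is recorded as missing. Staining for TEX14, for instance, reveals mature bridges between fetal mouse germ cells but overlooks many that have yet to acquire it. Here the overlooked state would be deglycosylated LAMP-2, and a successful digest might be logged as a failed transfer.

List a broad untreated band at 100–110 kDa and, provisionally, a blank digested lane, because GL2A7 can lose recognition after PNGase F. Accounts from different labs vary, so verify this as follows.

1. Take the untreated sample through identical denaturation and incubation, omitting only the enzyme.
2. Probe the digest for LAMP-1 with C54H11, which should give a strong, shifted band.
3. To show LAMP-2 at 40–50 kDa, probe a duplicate blot with an antibody validated on the deglycosylated protein.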